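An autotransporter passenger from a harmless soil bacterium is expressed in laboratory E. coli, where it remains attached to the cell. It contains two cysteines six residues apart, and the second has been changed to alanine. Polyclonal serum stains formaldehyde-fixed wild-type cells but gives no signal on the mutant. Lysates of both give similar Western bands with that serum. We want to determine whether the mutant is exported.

The closely spaced cysteines could form a disulfide loop, so losing one may alter the fold. Consider how that enters each measurement.

Let T be total passenger, f the exported fraction, and a the accessibility of its epitopes after fixation. Background-subtracted staining is roughly proportional to T × f × a. Denaturation removes the dependence on folding, so the Western measures T. Their ratio gives only f × a, and darkness cannot distinguish f = 0 from a = 0. Even polyclonal serum may depend on a few epitopes that vanish together, although this mechanism is inferred from limited evidence.

We therefore need a measurement without a. Digest intact, unfixed cells with proteinase K, starting at 20 µg/mL, 10^9 cells/mL and 37°C, until wild-type passenger is removed while a protease-sensitive periplasmic control remains. Stop and blot beside untreated cells. Ideally, the surviving band measures T × (1 − f), so its loss demonstrates export.

Survival implies failed export only if permeabilization allows digestion, nothing is released, and a distant epitope tag also fails to stain intact cells.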